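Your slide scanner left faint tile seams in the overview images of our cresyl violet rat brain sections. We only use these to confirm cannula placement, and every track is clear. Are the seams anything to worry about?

No, faint seams are harmless for confirming cannula placement when the tracks and surrounding landmarks are clear. They usually reflect slightly uneven illumination across the stitched tiles, so go ahead and map the tips onto your atlas plates. If you later want an image for publication, rescan that section with flat-field (shading) correction.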